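Dear student,

Host DNA depletion is meant to make rare bacteria in milk visible to sequencing. You might expect ethanol preservation to expose bacterial DNA to the same digestion, yet enough can survive for sensitive detection. Nobody knows why.

Bacterial capsules offer a companion case. Formaldehyde reacts with amino groups in some of these sugar coats, but antibodies can still recognise them, while unfixed cells may stain poorly, probably through shedding. In each case, killing spares what the assay needs. Now consider your plan.

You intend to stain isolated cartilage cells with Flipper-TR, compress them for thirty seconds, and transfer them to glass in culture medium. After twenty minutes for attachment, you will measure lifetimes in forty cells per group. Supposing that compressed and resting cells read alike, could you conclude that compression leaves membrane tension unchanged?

You are paying for a living sample with time. Whenever preservation is passed over, information it might have kept can slip away by another route. Your attachment period resembles the handling that probably strips capsule: cells could recover, and you would mistake a finished response for none. Fixative, like the ethanol, may spare more than expected.

In one cancer line, cells stained alive and fixed while stretched keep a longer Flipper-TR lifetime. I suspect that yours could too. Fix stained aliquots before compression, immediately afterwards and ten minutes later, using 4% paraformaldehyde for 15 minutes. Test my suspicion with identically fixed cells in full-strength and half-strength saline, the latter still swollen. Interpret a null result only if that swollen control reads higher; otherwise, fix sooner or image live during compression.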